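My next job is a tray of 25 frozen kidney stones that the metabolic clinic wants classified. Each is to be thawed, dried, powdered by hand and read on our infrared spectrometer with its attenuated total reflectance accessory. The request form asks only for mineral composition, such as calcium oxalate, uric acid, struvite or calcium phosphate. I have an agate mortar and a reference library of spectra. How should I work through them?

A rushed report could name the outer coat as the whole stone, or mistake leftover water for a feature of the mineral. Sampling and drying are where my care belongs.

Seeing frozen stones and a mortar together does remind me of the culture problem. When thawed stones are ground for just 15 seconds and plated, about a quarter of those that would grow after bead beating come up negative. For a culture request I would use one 15-second cycle with metal beads. This form asks only for minerals, though. Nothing will be plated, and the spectrum does not depend on recovering a living cell, so that shortfall has no bearing here.

1. I will thaw each stone, rinse away blood and any storage liquid with distilled water, and let it dry fully at room temperature. Strong heat can alter hydrated minerals.
2. I will record its weight and appearance, then split it. Where core and shell look different, I will sample them separately.
3. I will grind each sample in the agate mortar to a fine, even powder, which makes good contact with the crystal. The material still needs handling as a clinical specimen.
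4. I will clean the crystal, collect a background, cover the crystal with powder, and apply consistent pressure.
5. I will record the spectrum from about 4,000 cm⁻¹ down to the accessory's lower limit, and repeat with fresh powder if the bands are weak.
6. I will compare it with the library and inspect the main bands myself, since mixtures can mislead an automatic match.
7. I will report major and minor components, by layer where relevant, and clean the mortar, pestle and crystal before the next sample.

Hand grinding suits this request, and I will use it for all 25 stones.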